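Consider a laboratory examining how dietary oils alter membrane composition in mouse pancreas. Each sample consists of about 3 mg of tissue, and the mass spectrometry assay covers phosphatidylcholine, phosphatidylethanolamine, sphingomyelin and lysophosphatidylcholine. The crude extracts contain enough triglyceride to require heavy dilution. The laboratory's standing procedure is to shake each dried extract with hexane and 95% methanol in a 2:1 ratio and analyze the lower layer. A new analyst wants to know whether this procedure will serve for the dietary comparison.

The standing procedure is suitable. Water in the methanol becomes a concern when the analytes include weakly polar lipids, particularly ceramides, which lose more than half their methanol-layer signal at 5% water compared with none. An assay for those would call for reducing the water to about 2%.

This assay measures only four phospholipid classes, and all four favor methanol from 0% to 5% water. Water has little effect on their recovery or helps it slightly. Although sphingomyelin is built on a ceramide backbone, its phosphocholine head group keeps it in the methanol with the others. Meanwhile, 5% water sends most triglycerides and cholesteryl esters into the hexane, as intended. The analyst can proceed as usual.

1. Add an internal standard for each of the four classes to the tissue, then extract the lipids and dry them.
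2. Add 2 mL of hexane and 1 mL of 95% methanol, using the same solvent batch for every diet group.
3. Mix on a vortexer for 30 seconds, three times in all.
4. Centrifuge for five minutes to separate the phases.
5. Remove the upper hexane phase, taking care to leave the lower phase undisturbed.
6. Evaporate the lower phase at 30°C under a stream of nitrogen.
7. Dissolve the residue in injection solvent. With the fat largely gone, it should need less dilution than the crude extract.
8. Quantify each lipid against its class standard, normalize to tissue mass, and compare the diets.

Ordinary quality control is sufficient. Include an extraction blank and repeated injections of a pooled sample, and randomize the run order. If one diet produces much fattier tissue, inspect a sample from that group for residual triglyceride. There is no need to alter the water content or add a back-extraction for these analytes.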